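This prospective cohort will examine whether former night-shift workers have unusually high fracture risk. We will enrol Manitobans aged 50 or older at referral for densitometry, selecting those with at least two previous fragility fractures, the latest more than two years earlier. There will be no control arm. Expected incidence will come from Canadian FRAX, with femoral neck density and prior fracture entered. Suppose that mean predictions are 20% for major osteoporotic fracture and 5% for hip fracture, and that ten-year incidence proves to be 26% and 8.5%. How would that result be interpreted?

That result would give no evidence of additional risk from night work. Manitoba referral patients with multiple old fractures already have about 30% more major osteoporotic fractures, and about 70% more hip fractures, than FRAX predicts. Using the raw scores as the comparator would attribute that ordinary shortfall to the exposure. The analysis will therefore proceed as follows.

1. We will verify each history, counting only clinically diagnosed, low-trauma fractures and excluding the skull, cervical spine, hands, ankles and feet. We will confirm that none occurred in the two years before entry.

2. We will calculate baseline Canadian FRAX probabilities with femoral neck density and prior fracture entered.

3. Because every participant has at least two fractures, we will multiply major osteoporotic probability by 1.3 and hip probability by 1.7. A previous hip fracture will count toward the total but attract no factor of its own.

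4. A clinical vertebral fracture also warrants 1.3 for major osteoporotic probability. For participants with both histories, we will begin by applying it only once and will check their calibration separately.

5. We will estimate observed ten-year incidence with death treated as a competing risk, then divide it by the mean adjusted probability for each outcome.

In the supposed result, the adjusted expectations are 20% × 1.3 = 26% and 5% × 1.7 = 8.5%, so both ratios equal 1.0. Adjusted averages should fall within about 10% of observed risk, with less precision for hip fracture and less certainty in men, so small departures from 1.0 will not be credited to night work.

Any site added outside Manitoba will first need its own calibration check by fracture history. For the Manitoba cohort, we will use the adjusted expectations as the primary comparator and report such a result as consistent with the participants' fracture histories.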